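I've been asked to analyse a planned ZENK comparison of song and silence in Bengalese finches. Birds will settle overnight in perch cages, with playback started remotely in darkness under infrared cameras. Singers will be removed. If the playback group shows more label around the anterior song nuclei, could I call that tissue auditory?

Handling stress is the obvious objection, but overnight settling and remote playback answer it. What bothers me is that my signal has more than one way to rise, so a high value needn't mean what I want. Information scores for neuron pairs have this trouble: they reward predicting silence as well as firing, and so promote pairs with no excitatory connection.

My other route is movement, which induces ZENK in exactly that tissue. Half or more of zebra finches can hop to song in the dark, and I suspect these relatives might. I could conclude only that playback affects the region somehow.

I'll request a pilot and divide our target number by the fraction staying awake, silent and still. I'll count movements blind, including the preceding hour, and apply a resting-control cutoff to both groups before seeing sections. I'll write "auditory" only if still listeners exceed still controls.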